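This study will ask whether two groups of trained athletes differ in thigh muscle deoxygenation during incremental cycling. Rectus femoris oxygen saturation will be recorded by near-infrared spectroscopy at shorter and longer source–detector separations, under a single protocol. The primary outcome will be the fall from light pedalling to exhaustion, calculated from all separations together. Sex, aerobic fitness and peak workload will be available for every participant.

Adipose thickness at the probe site will be recorded with skinfold calipers in all participants, however lean. In this muscle and exercise, measured falls are smaller in people with thicker fat, even in athletes whose layer is typically around 5 mm. An unadjusted group difference therefore cannot simply be assigned to muscle.

Before testing the groups, we will plot individual falls against thickness, comparing participants of the same sex and similar fitness where numbers permit. The slope will be reported with its confidence interval. If falls decline with thickness, our first approach will be to add thickness to the group comparison and see how much of the gap remains. We will not describe the slope as wholly optical, because sex, fitness or workload reached may produce real differences that track fat. A flat slope will support an unadjusted comparison only if its interval is narrow.

Concordance between separations will be reported solely as evidence that the choice between them matters little for saturation, since both could share a bias. Conclusions about muscle will be drawn after the thickness analysis is complete.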